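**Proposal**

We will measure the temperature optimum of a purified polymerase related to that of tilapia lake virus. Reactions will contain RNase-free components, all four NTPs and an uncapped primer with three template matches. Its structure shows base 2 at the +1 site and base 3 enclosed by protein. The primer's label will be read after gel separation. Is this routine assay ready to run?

**Review**

RNA degradation is the customary worry, but your RNase-free components address that. I am more concerned that two ingredients need the same position. Where only one occupant is possible, admitting a strong candidate can exclude the intended one. Peptide searches follow this logic: an incorrect database entry can win a spectrum away from the correct sequence.

Your primer must compete with the nucleotide matching base 2, while its own last match is out of reach. In the tilapia enzyme, such a primer extends weakly in a partial mix and fails when that nucleotide is added, probably by competition and without detectable unprimed synthesis. I suspect the same here, which could make every temperature look unsuitable.

Before starting, make a two-match primer, since accessible template positions matter more than duplex stability. Keep the remainder unchanged. If the template permits, test both primers without the +1 nucleotide, then with it, then with all four. Loss of only the three-match product would confirm the problem. Run the temperature series with a primer that survives the full mix.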